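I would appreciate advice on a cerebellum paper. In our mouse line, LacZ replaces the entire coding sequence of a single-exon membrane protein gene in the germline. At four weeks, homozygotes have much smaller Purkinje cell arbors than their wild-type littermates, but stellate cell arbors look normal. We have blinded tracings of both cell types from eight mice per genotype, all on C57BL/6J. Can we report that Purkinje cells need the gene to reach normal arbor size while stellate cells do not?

The usual approach is to compare mutants with littermates and take the spared cells at face value, which can mislead when the allele still makes some protein. That happens with gene traps that leave coding exons intact, because splicing around the cassette can supply enough for the less sensitive cells. Your cassette replaces the entire coding sequence, so no splicing event could restore the protein. Go ahead with the ordinary comparison, using the mice you have.

Average arbor area within each mouse for each cell type, and estimate each genotype effect with a 95% confidence interval. Then test the interaction between genotype and cell type on log area, with mouse as a random effect. This asks directly whether the proportional effects differ.

If they do, and the stellate interval excludes a reduction you would consider meaningful, report that the gene is required for normal Purkinje arbor size and dispensable for stellate arbor size at four weeks. Leave open which cells supply the protein, since these animals lack it everywhere.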